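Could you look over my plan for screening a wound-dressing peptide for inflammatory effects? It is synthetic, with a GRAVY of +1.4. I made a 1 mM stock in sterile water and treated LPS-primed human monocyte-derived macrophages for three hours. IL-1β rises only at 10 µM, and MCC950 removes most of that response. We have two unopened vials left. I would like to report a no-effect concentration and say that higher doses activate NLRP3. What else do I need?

Dissolve a fresh vial directly in neat DMSO at 1 mM and repeat the titration before reporting either conclusion. A peptide this hydrophobic can remain largely as microparticles in water. Cells then see less dissolved peptide, making your no-effect concentration too generous, while engulfed particles can activate NLRP3 themselves. Adding a little DMSO to the existing stock is unlikely to rescue it.

Prepare 100× doses in DMSO, dilute them 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Match controls at 1% DMSO and confirm that your cells tolerate it. Cover 0.1–10 µM, measuring LDH alongside IL-1β, because toxicity may depress the top of the curve.

Inspect both preparations at 200× beside vehicle and a soluble peptide. Then compare them after one hour of pretreatment with 2 µM MCC950, using nigericin as the positive control. Inhibition confined to the particulate preparation suggests an artefact.

This advice rests on candidalysin in one cell line, and results differ between labs, so let that comparison decide for your peptide.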